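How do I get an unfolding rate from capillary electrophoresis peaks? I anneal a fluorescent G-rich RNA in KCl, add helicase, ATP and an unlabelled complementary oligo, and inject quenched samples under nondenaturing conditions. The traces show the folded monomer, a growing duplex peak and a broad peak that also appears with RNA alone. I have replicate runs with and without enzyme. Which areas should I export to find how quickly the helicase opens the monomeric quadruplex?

Most people would first fit the growing duplex peak. However, your broad peak may be intermolecular quadruplex, which could supply all that duplex while the monomer stays folded. Check whether it shrinks after annealing in lithium.

Export every RNA peak, correct areas for migration time, and express each as a fraction of that trace's total. From the monomer fraction m, calculate unfolding as 1 − m(t)/m(0). Fit its decay only if it reproducibly exceeds the enzyme-free loss. If m stays flat, report no detectable monomer unfolding, however much duplex appears.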